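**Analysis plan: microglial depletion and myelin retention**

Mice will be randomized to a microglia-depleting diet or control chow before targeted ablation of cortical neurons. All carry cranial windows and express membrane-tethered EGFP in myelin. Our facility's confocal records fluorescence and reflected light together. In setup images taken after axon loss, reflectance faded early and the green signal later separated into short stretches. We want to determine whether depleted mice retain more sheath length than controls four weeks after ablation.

**Primary measurement.** Length will come from two-photon stacks at all visits. The short green stretches may still be joined by thin, weakly fluorescent membrane that the confocal fails to detect, so subtracting the spaces would probably inflate myelin loss. Randomization does not fix this. If the diet changes how much membrane becomes dim, a difference in visibility could pass for a difference in retention.

**Acquisition.** We will use 920 nm excitation, a 20× water objective of 1.0 NA, and 1.5 µm axial spacing. A pilot on sheaths already without axons will establish the power, averaging, and threshold needed to lift faint connections above background. Both arms will share those settings.

**Tracing.** An analyst blinded to diet will outline sheaths roughly parallel to the pia at baseline and match the outlines to subsequent stacks by adjacent structures. Working on projections of about eight slices, the analyst will review every suspected gap in single planes with enhanced contrast. Bright stretches and dim connections will be scored as one sheath. Deductions are allowed only for end shortening and for signal-free gaps longer than our conventional cutoff of about 1.5 µm.

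**Outcomes.** Retention equals 100 × current length / baseline length and will be compared between arms with the mouse as the unit. Compaction will be assessed separately by spectral confocal reflectance, merging 448, 488, 552, and 638 nm reflections and dividing reflective length by EGFP length. Reflectance can drop within a day while membrane remains, so its disappearance will not count as sheath loss.

**Uncertainty.** The confocal bias has only qualitative support, and two-photon detection may also be incomplete. In each arm, we will image some degenerating and healthy sheaths back to back in both modes. A confocal deficit unique to degenerating sheaths will serve as the bias estimate. Any length available only from confocal data will be flagged as a probable underestimate.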